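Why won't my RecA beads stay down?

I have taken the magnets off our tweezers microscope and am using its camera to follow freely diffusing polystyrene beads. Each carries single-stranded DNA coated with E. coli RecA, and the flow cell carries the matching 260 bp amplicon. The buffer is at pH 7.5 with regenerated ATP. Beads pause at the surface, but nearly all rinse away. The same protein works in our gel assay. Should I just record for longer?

Best answer: Longer movies will help little, because short, blunt, immobilized duplexes hardly exchange at pH 7.5 in force-free assays. Change the target. Anneal a shorter outgoing strand to the middle of the anchored strand, leaving 35–40 unpaired nucleotides at both ends, complementary to your invader. Gel-purify this hybrid so that bare strands cannot catch beads. Roughly 10–20% of encounters should then survive rinsing. That estimate has a narrow basis, so check it alongside a RecA-free channel, which should stay near 1%. If blunt ends are essential, use pH 6.5 and collect triple the encounters.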